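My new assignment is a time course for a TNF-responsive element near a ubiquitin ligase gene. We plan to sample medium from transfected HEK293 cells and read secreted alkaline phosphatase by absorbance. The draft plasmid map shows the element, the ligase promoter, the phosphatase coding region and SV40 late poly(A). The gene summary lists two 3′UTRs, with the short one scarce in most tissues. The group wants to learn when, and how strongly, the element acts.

That scarce short isoform catches my eye, because it hints at an inefficient proximal cleavage site. An enhancer could produce more finished message there without driving any more transcription. With SV40 finishing nearly everything already, our time course would miss this however often I sampled.

I'll keep the planned pair, with and without the element, and add a matching pair in which the SV40 site is gone. Those will end in roughly 100 base pairs covering the proximal site and its neighboring processing signals. All four get the ligase promoter, equimolar dosing and a transfection control.

At each time point I'll calculate the element's fold effect in each pair. The SV40 pair estimates transcription, the proximal pair shows net yield, and proximal divided by SV40 estimates processing. I'll plot all three so that a sagging SV40 curve can't fool me.

Nobody knows how general this is. To believe it, I'd want lower read-through by qPCR, with stability and start site unaltered. I'd also delete the cellular element and follow both isoforms and total ligase mRNA after TNF.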